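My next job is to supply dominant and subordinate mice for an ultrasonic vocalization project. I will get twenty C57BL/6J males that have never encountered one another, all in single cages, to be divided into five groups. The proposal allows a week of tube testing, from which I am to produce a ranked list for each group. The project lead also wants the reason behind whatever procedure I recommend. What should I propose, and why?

I should expect frequent reversals from a week of tube testing alone, and I would get a list even if wins were random. Ranks are steadier after resident-intruder encounters, so I will schedule those first. With limited evidence and conflicting results between labs, I must confirm that here.

I will group age- and weight-matched nonlittermates, housed singly for about five days beforehand. Each male will visit every groupmate's cage once, for 30 to 60 minutes under dim red light, and I will monitor weight loss. Then come at least seven days of tube testing, with two oppositely ordered round robins daily. I will track Elo ranks and compare overall rank stability and winner consistency with coin flips.

Why should this help? The mechanism is unsettled. Territorial encounters might create relationships that the tube reveals, but time or any social contact could also explain it. I would need parallel tube-only groups to credit the encounters.

I will hand over ranks that hold for at least four round robins. Other groups stay unlabeled, pending further encounters and retesting.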